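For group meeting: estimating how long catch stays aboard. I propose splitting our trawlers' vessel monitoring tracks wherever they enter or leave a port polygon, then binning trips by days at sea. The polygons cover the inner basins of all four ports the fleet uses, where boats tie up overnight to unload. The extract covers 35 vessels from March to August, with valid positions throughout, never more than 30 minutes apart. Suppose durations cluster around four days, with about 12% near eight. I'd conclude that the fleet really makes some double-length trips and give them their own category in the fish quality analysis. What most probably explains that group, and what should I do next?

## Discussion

A group at exactly twice the usual duration first makes me suspect two ordinary trips joined by a missed port call. That could happen if a boat came in and left between position reports, but an overnight stay sampled at least every 30 minutes should leave many points inside the polygon. Transmitters switched off at the berth would also hide a call, but your extract has no such gaps.

Could the boats be unloading outside the polygons? That would worry me if you had drawn only the home port, or if they landed at outer quays. You have covered all four ports and the basins where they actually unload. Position jitter at a boundary would create spurious short trips, and the ends of the extract would truncate trips, so neither would produce a cluster at eight days.

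That leaves what the boats do while they are out. They might shelter, steam to farther grounds or keep fishing until the hold is full, all of which are real long trips. Passing catch to another vessel would break the link between trip length and storage time, but nothing you describe suggests that, and these boats routinely unload in port. The hold does fill progressively, though, so an eight-day trip lands fish of mixed ages, and its duration is an upper limit on their time aboard.

I think the group most probably represents real longer trips, and I am fairly confident of that given your coverage. Go ahead with the split and give them their own category in the quality analysis, labelled as days at sea.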